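Tidying a sample changes the answer whenever the rejects differ from what is kept. Biochemists routinely spin debris out of worms ground up without detergent, but membranes sink too, carrying their proteins. If more of a protein sinks in a mutant, it looks scarce when it has only moved.

Fungal ecologists routinely discard poor DNA sequence reads. For unknown reasons, quality collapses in particular fungi, so an abundant genus can disappear while its neighbours' shares swell. Both housekeeping steps sort by biology.

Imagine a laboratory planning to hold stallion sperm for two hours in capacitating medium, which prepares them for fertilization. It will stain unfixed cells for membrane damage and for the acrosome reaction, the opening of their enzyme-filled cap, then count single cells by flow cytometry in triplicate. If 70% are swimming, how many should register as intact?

Here the tidying is done by software that accepts only lone cells. In this medium, swimmers stick together by their heads and are rejected like the poor reads, while dead sperm stay separate and gain share. Expect a reading of roughly 40–50% intact, and an exaggerated total acrosome reaction. The medium would look harmful.

A biochemist can simply skip the spin, but a cytometer counts each clump as one event, and breaking up living clumps injures the cells. The laboratory should therefore apply a fixable viability dye, fix with 2% paraformaldehyde, and only then disperse the sperm with detergent and dissociation solution. If the intact figure still trails motility by much more than four points, it should look for remaining clumps under a microscope.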